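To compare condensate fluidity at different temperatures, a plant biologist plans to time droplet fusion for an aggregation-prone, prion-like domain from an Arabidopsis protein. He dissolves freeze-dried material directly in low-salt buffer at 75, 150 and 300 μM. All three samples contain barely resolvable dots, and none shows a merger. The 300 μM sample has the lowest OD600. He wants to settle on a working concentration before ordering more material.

**1. Do these observations call for more protein?**

No. The equilibrium droplet volume fraction is (C − Csat)/(Cdense − Csat), where C is the total concentration, Csat the saturation concentration and Cdense the concentration inside droplets. This increases with C, but it does not say how the material is divided among droplets or whether they merge. A sticky domain dissolved at high concentration can stall as tiny droplets before it reaches the microscope. Because OD600 depends on both size and number, the clearest sample could be the one furthest above saturation.

**2. How should he find a working concentration?**

He should search below 75 μM. Using fresh samples, he finds the lowest concentration that gives droplets and works upward in twofold steps, since larger jumps could miss a narrow fusion window. He matches the final pH, because leftover purification acid increases with the amount of powder. He images every sample at the same age and chooses by droplet diameter and the fraction of contacts that merge, even if another sample is cloudier.

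He should also mix some of the 300 μM sample with an equal volume of the same buffer and watch for several minutes. If growth was stalled, the droplets may enlarge and the OD600 may rise, though fusion may require going lower still.

**3. What else should he check before timing fusion?**

He should follow thioflavin T fluorescence and record within its lag phase. Dots that respond to dilution while fluorescence remains low should not be dismissed as aggregates. If additives are acceptable, he can try about 20 ng/μL yeast RNA, judging by microscopy because fusion can improve with little change in turbidity.

The evidence for this behavior is narrow and its mechanism is unproven, so his dilution test matters. He should repeat the screen whenever the salt, pH, construct or preparation changes.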